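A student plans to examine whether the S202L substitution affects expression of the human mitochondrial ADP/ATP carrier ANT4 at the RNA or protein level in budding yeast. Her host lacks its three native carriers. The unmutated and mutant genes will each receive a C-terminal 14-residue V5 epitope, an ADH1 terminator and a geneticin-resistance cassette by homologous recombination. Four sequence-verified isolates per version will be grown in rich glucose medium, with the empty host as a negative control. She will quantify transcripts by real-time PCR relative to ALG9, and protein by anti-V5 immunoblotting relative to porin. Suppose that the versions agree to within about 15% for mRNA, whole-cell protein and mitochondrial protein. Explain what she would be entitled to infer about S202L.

The obvious reading is that S202L has no substantial effect on ANT4 expression. Could the V5 tag have hidden a difference by altering folding or targeting? It would have to cancel an effect specific to residue 202, yet both versions carry the same short tag, terminator and marker, and these carriers use internal targeting signals. Any general effect of tagging is therefore shared, and selective masking is unlikely. With four verified isolates per version, the reading holds. In rich glucose medium, S202L does not appreciably change steady-state mRNA, total protein or the amount recovered with mitochondria, although differences of about 15% or less are not excluded.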